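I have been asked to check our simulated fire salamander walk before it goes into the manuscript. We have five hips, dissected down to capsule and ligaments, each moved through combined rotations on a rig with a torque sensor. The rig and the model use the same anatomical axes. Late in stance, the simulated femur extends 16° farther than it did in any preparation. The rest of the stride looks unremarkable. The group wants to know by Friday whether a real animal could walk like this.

My first impulse is to say no, since taking off skin and muscle should free the joint. But five dissected hips do not set a ceiling on living motion. Ordinary walking can go something like 20° past such measurements, and specimens can differ by twice that. Matching the axes does nothing about individual anatomy, gentle stopping torques, or normally mobile bones being fixed together. What I chiefly need is a scale for those 16°, and some living poses.

1. I will tabulate each hip's limits, with the other two rotations at each limit. Endpoints matter because equal excursions can hide a shift.

2. I will inspect sampling density and stopping torque near the late-stance pose. If the tissue allows, I will push harder, discarding trials with loosening or tearing.

3. I will find the nearest sampled pose by minimising arccos((trace(AᵀB) − 1)/2), where A is the disputed rotation matrix and B is each sampled one.

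4. I will compare that distance with variation among hips, leaving each out to see how far it exceeds the rest. Even without bias, a sixth animal beats the maximum of five one time in six. This check will miss undersampling common to them all.

5. I will seek living bone poses across the whole stride, ideally from biplanar X-ray video. These are the best test, since walking need not be centred in the cadaver range or couple rotations in the same way.

6. I will run and report the simulation with both measured and widened limits.

Bone interpenetration, disarticulation or an excess far beyond plausible variation would justify rejection. If the excess resembles the differences among hips, Friday's answer is: "The walk exceeds our sampled range by 16°. Living motion can exceed such measurements, so it is not excluded, but confirmation requires in vivo kinematics."

The evidence behind the rough 20° figure is thin and its cause unsettled, so I must not turn it into a pass mark.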